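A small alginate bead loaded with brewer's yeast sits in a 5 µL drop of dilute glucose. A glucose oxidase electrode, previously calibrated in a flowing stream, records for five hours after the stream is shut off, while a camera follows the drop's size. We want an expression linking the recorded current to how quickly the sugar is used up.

Yeast and enzyme together drain the glucose amount: dg/dt = −(kS + kE)g = −kg.

The enzyme's share becomes peroxide, which clears at its own pace: dp/dt = kE·g − kP·p.

Current reports peroxide, so accumulation defeats direct calibration. Integrating, with background-subtracted current I scaled for evaporation, gives

I·V/V0 = a·exp(−kP·t) + c·exp(−kt).

Fit this when an enzyme-free electrode and yeast-free drops reveal substantial buildup, which is not universal. Obtain kP from a static peroxide-only recording. The glucose fraction remaining is then exp(−kt). This idealization is little tested, so check the leftover sugar chemically.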